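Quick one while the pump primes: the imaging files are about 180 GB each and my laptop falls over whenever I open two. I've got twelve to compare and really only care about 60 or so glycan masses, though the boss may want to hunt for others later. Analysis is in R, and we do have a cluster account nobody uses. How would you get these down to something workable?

I'd reduce each file once on the cluster to a table of pixels by peak intensities, then do the comparisons on your laptop. At 200,000 pixels, 60 masses take about 100 MB in R, so all twelve should fit comfortably. In the same pass, save a broader table of every reasonable peak for your boss. A thousand peaks would be about 1.6 GB per file, which is fine to load one at a time.

Export to imzML, keeping each .imzML and .ibd pair together, and transfer with rsync or Globus. Check your quota first, because the originals total about 2.2 TB and conversion can double that. Cardinal reads imzML without loading all the spectra into memory. Get the script working on one file, starting with around four cores and 32 to 64 GB of RAM, then submit all twelve as a job array.

Before extracting, overlay the mean spectra and check a few known glycans for mass drift, recalibrating if needed. Use one shared mass list, with windows matched to your peak widths, roughly 10 ppm either side for high-resolution data and wider for ordinary TOF. Build the broader list from peaks found in any sample, with a low frequency threshold so that glycans confined to small regions survive. Save unnormalised intensities, coordinates, sample ID and each pixel's total ion current as RDS files, so you can change the normalisation later. Compare a few ion images with the vendor software before running the lot.

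If the cluster takes a while to sort out, the same script can work through the files one at a time from an external SSD, just more slowly. If you have SCiLS, exporting the peak intensities from there may be quicker still. Either way, archive the raw files somewhere backed up, as cluster scratch space usually gets purged.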